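When can one label safely replace another?

Consider Parkin, an enzyme whose activity helps it collect on damaged mitochondria. An inactive mutant with a small tag mostly stays away, but with a self-pairing tag it collects there, probably because linked molecules hold on better. The choice of tag reverses the conclusion.

In mouse brain slices, the clock protein CRY1 lengthens the daily rhythm less when its partner is fused to a light-emitting reporter than when another reporter is used. Untreated rhythms look similar. The fusion may alter binding, though other differences between the mice could contribute.

In both cases, a supposed observer seems to take part in the interactions being measured.

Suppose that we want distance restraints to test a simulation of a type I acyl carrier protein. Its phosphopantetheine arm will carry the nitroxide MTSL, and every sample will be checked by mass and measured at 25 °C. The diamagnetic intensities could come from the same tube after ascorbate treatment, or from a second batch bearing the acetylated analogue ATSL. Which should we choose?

The second option exchanges labels on a part free to explore the protein's surface. Like Parkin's tag, the new group can add an attraction, and like the untreated rhythm, a correct mass offers false comfort. The particular consequence has to be learned: ATSL can restrict this arm to two long-lived states, probably docked conformers, doubling the peaks that carry the most distance information. Ratios based on one component come out roughly twice too high. The resulting distances are too long, and a sound simulation might be rejected.

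Choose reduction, which changes MTSL by just one hydrogen atom. Acquire every paramagnetic data set first. Add fivefold excess ascorbic acid from a 200 mM stock, allow two hours at 25 °C, and recheck the pH. When the bleached peaks have finished returning, repeat the measurements. Expect single peaks within about 0.1 ppm of their holo positions, and reject a reference that shows pairs.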